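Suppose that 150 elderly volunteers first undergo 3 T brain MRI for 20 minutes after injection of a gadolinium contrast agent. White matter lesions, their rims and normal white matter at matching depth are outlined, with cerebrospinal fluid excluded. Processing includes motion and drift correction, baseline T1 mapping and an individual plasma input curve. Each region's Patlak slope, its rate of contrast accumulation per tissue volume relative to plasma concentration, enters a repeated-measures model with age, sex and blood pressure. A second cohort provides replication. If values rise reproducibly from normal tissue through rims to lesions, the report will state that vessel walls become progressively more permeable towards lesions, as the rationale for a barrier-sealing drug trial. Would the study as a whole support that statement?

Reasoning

Leakage in white matter is so slow that scanner drift or fluid contamination could rival the signal. Drift and motion correction and the exclusion of cerebrospinal fluid address that, while T1 mapping accounts for lesions having different baseline relaxation. With matched depth and replication, I would be willing to believe the gradient in slopes.

Could reduced blood flow in lesions distort it? White matter receives roughly 0.2 mL of blood per mL of tissue each minute, whereas leakage constants are around a thousandth per minute or less. Even with flow halved, delivery far exceeds escape, so flow hardly limits uptake.

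In that regime, however, the slope approximates wall permeability multiplied by vessel surface area per tissue volume. The statement concerns only the first factor. A region with 30% more wall area and identical walls would give a 30% higher slope. Lesions and their rims can undergo vessel loss, dilation and remodelling, so I cannot assume equal area, though labs differ on whether plasma volume there is higher or lower. Vessel loss would make the slope understate a permeability rise, while dilation or new vessels could mimic one, and the balance may differ between rim and core. Adjusting for age, sex and blood pressure cannot remove differences within one brain, and a second cohort would reproduce the same ambiguity.

The Patlak intercept estimates plasma volume, which looks like a remedy. But a cylinder's wall area is twice its volume divided by its radius, so dividing by plasma volume still leaves vessel calibre unknown.

I am therefore confident that the study would not establish the statement as worded, even though it may be true. I would report that contrast leakage per tissue volume, the permeability-surface area product, rises towards lesions. Before resting a barrier-sealing trial on progressively leakier walls, I would obtain a regional estimate of surface area, using blood volume together with vessel size imaging, and see whether the gradient survives.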